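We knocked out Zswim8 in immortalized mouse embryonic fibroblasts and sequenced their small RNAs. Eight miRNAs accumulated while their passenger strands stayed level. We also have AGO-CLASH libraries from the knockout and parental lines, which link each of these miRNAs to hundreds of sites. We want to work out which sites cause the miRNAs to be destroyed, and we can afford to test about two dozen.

Start with what produces a chimera. A transcript must be present, AGO must bind it, and the two RNAs must be ligated. Roughly,

chimera count ∝ expression × site occupancy × ligation efficiency.

No term measures degradation. Ordinary targets supply most reads, so sorting by count can bury a trigger. Chimeras establish binding, and sites with few reads should stay in.

Degradation usually requires extensive pairing to the miRNA's 3′ region, which changes AGO's conformation and lets ZSWIM8 act. The procedure follows from this.

1. The strands are antiparallel, so extend each peak about 10 nucleotides upstream to capture that pairing, and predict the duplex.
2. Binding begins at the seed, so require a perfect 6mer, 7mer-A1, 7mer-m8 or 8mer match.
3. Ribosomes can displace AGO, so keep sites in either UTR or in noncoding RNAs, even mostly nuclear ones.
4. Both ends must engage, so allow at most seven consecutive mismatches after the seed, and require at least six consecutive pairs within the miRNA's last 13 nucleotides.
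5. Selection should preserve both contacts, so require positive vertebrate phyloP scores for the seed match and for the 3′-pairing segment.
6. Ordinary targets also pair with the seed, so calculate minimum free energy for the miRNA's 3′ region alone, using RNAhybrid. Rank the most negative first.

Results differ between labs, so check that known triggers rank high, remembering that they inspired the filters. Take about three candidates per miRNA, and confirm that your fibroblasts express them. With CRISPR interference, require two guides to raise the miRNA but not its passenger. Then delete each hit's endogenous site, with and without ZSWIM8. If ZSWIM8 loss still raises the miRNA, suspect another trigger and combine deletions.

Expect most candidates to fail. If all do, consider redundancy, incomplete knockdown and tissue differences before loosening the filters, which exclude unconserved and weakly paired triggers.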